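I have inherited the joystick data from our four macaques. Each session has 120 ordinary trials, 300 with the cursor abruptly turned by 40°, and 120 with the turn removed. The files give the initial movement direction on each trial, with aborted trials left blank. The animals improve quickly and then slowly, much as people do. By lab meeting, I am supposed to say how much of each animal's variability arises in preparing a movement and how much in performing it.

Most people would start with a two-rate model and fixed noise variances. But the fast state's planning noise appears to grow with its magnitude. If I omit that, I could overstate execution variance by about half and miss most of the fast planning variance, while still matching the mean curve.

First, I will let that noise grow. With direction y, required compensation u, slow and fast states x = [x_s, x_f]ᵀ, c = [1, 1]ᵀ, diagonal retention A and error sensitivities b, my model is:

```
y = cᵀx + v;  Var(v) = σ²
x_next = Fx + bu + gv + w
Cov(w) = Q = diag(s², s² + κ²x_f²)
F = A − bcᵀ;  g = (q−1)b
```

Here q, fitted between zero and one, is the anticipated fraction of execution noise.

Second, I will maximize each animal's likelihood with a Kalman filter, tracking state mean m and covariance P:

```
S = cᵀPc + σ²;  y ~ N(cᵀm, S)
K = (FPc + gσ²)/S
m_next = Fm + bu + K(y − cᵀm)
P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ
```

I will replace x_f² with m_f² + P_ff and use K = 0 on blank trials.

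Third, I will compare AIC with two κ = 0 rivals, whose execution variances are σ² and σ² + λ²(previous error)².

The fourth step should be more telling. I will subtract each noise-free trajectory from the data, rather than use filter innovations, and compute variance and lag-one autocovariance in moving 21-trial windows. I will compare their averages across animals with identically processed simulations of each model. After rotation onset, planning noise persists and lifts autocovariance, whereas execution noise provokes opposite corrections and lowers it. Error-dependent execution noise also predicts a strong variance spike at washout.

If scaling wins, I will report σ², s², κ, q and trial-averaged fast planning variance, since no single percentage describes the session. Support for this model is modest and comes from humans, so I will also simulate and refit under each rival to check precision and bias.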